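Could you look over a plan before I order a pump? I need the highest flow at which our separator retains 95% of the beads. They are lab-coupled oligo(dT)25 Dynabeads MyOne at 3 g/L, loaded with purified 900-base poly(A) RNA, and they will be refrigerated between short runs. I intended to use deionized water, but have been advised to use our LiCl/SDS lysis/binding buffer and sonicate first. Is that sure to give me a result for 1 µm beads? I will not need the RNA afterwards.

Yes. With those beads, that RNA and that concentration, sonication restores nearly single-bead size, and stirring in the buffer maintains it through short runs.

Your original plan would produce clumps several micrometres wide within minutes, even with the stirrer running hard. They are easier to retain, so you could buy a pump for a flow at which single beads escape. You need both halves of the advice: sonicated beads clump again in water, and refrigerated beads clump even in buffer.

1. Make the buffer with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5.
2. After refrigeration and ahead of each run, probe-sonicate 0.4 L of suspension for 1 minute at 52.3 kW/m³, which is about 21 W delivered.
3. Keep the feed stirred, and record its particle size using buffer as the diluent.
4. Compare inlet and outlet bead concentrations over a range of flows.

Choose the pump around the highest flow that meets 95% retention under these conditions.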